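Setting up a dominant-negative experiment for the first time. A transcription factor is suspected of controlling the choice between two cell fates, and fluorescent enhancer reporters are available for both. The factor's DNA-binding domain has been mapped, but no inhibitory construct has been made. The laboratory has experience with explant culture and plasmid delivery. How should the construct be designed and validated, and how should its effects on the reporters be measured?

Assuming the factor is an activator, I would fuse its DNA-binding domain to the Drosophila Engrailed repressor domain (EnR, roughly residues 1 to 298), which usually inhibits more strongly than the binding domain alone. Keep any dimerization region, include a nuclear localization signal and an epitope tag, and express it from CAG. Make EnR alone and a fusion with a DNA-binding mutation as controls. If the factor is a repressor, this fusion will mimic it, so use the bare domain or a VP16 fusion. The bare domain is also preferable when you want simple competition without active repression.

Validate it first in an easily transfected line such as HEK293T. Confirm size by western blot and nuclear localization by staining. Then activate a binding-site luciferase reporter with the wild-type factor and add the fusion at ratios of 0.3, 1 and 3 to 1, keeping total DNA constant. You want dose-dependent inhibition that is absent with the binding mutant. Watch the raw normalizer readings, since repressor fusions can lower them.

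Next, electroporate explants before the fate decision with both reporters, the effector and a constitutive marker in a third color. Start near 0.1 to 0.2 µg/µl of each plasmid for chamber electroporation and culture for two to three days. Use at least four explants per condition across three experiments, with single-color controls. In parallel, test the fusion and EnR alone on a reference enhancer, in the same backbone and active at harvest, from a cell type the factor does not control. An EnR fusion can raise even unrelated enhancers a few fold over EnR alone, and an enhancerless reporter may be too quiet to show this. Not every fusion need do so, and the reference measures it for yours.

Measure the percentage of electroporated cells positive for each reporter by flow cytometry, treating each explant as a replicate, and examine sections for position and morphology. A fate switch should lower one population and raise the other. Call the rise specific only if it is significant and its fold change over EnR alone clearly exceeds the reference's in each experiment. Because the fusion could silence an enhancer directly without changing fate, also stain for endogenous markers of both fates, and check cleaved caspase-3 and EdU to exclude selective death or proliferation.

Finally, try rescuing with the wild-type factor and confirm the result with CRISPR or knockdown, since dominant negatives can also block relatives that bind the same sites.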